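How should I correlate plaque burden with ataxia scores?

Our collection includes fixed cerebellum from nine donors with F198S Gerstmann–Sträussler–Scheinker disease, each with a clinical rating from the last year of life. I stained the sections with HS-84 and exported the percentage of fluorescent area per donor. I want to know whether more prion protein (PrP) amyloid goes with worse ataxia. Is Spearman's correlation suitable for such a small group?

Normally you would rank those percentages against the scores, but yours may describe the wrong protein. In F198S cerebellum, HS-84 and pFTAA can miss PrP cores entirely and illuminate the material around them, probably amyloid-β (Aβ). Your correlation could then reflect Aβ, and no fixed correction would rescue it.

Rebuild the burden variable first. For every donor, stain consecutive sections with thioflavin S, HS-84, a mid-region PrP antibody and an Aβ antibody. Keep formic acid off the dye slides, and include tissue known to stain with HS-84.

Find the cores using thioflavin S and PrP, then see whether HS-84 fills them or merely encircles them. The evidence for this behaviour is sparse and qualitative, so inspect your own donors and test any rims by Aβ double labelling.

Use thioflavin S for the measurement, trimming away Aβ rims, which it also binds. Burden is 100 × confirmed core area / sampled tissue area. PrP antibody area would overcount by including diffuse deposits. Spearman's correlation is then reasonable, although nine donors will give an imprecise estimate.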